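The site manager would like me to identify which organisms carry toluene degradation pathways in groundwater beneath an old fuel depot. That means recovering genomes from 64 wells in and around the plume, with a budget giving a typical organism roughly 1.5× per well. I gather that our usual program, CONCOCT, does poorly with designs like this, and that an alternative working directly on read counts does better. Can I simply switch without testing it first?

No, although switching is the right starting choice. When simulated communities are sequenced to a fixed total, extra samples cost CONCOCT, MaxBin and MetaBAT accuracy. MetaGen, which models raw counts as a multinomial mixture, gains accuracy and outperforms them at around 1× each.

However, agreement between labs is incomplete, and the mixture depends on species having different abundance patterns. If a degrader and its neighbour follow the plume in fixed proportion, they could merge into one bin, and I would credit the pathway to the wrong organism.

I'll build a mock aquifer community with realistic differences between wells, including some species that track each other. Our budget totals about 96×, so I'll divide that over 5, 10, 20, 40 and 64 samples, using several seeds. For both programs I'll calculate precision, recall and adjusted Rand index, and see whether pathway contigs reach their true owners.

If MetaGen does well at 64, I'll switch and keep every well. Otherwise, I'll give CONCOCT 10–20 contrasting wells at greater depth, keeping coverage well by well.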